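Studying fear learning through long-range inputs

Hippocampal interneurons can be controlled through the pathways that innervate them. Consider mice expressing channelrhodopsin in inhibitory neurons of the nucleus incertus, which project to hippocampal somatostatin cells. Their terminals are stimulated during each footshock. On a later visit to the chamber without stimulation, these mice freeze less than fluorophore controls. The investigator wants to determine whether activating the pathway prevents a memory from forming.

Activating this input suppresses somatostatin cells and probably changes which principal cells join the memory. Retrieval may then require the same suppression. An unstimulated test cannot distinguish such a memory from failed learning.

The remedy is to repeat the stimulation about a day after training, without shocks. Record two minutes without light, three with the training stimulation, and two without. Do this in both a clearly novel context and the conditioning context. Counterbalance their order, and place the natural recall test afterward or counterbalance it too. Natural recall can mask a rise in the conditioning context, yet some manipulations may restore freezing only there.

Express each response as percent freezing under light minus percent freezing beforehand. Compare it with responses in fluorophore controls and opsin mice shocked without stimulation. A reversible rise that depends on pairing demonstrates a stored fear association, although stimulation itself may be the cue. Uniformly poor recall, despite verified suppression, is consistent with impaired formation or consolidation. Laboratories differ in their findings, so test reinstatement in your own preparation.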